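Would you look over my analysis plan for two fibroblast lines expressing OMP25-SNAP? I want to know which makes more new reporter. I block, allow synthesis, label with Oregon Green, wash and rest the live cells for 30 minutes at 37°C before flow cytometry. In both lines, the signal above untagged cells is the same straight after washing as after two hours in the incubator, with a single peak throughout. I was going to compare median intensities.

Your specific signal stays level from the first wash through two warm hours, which settles the choice of protocol. A rest distorts the comparison when cells clear labeled mitochondria during it, as some activated CD8+ T cells do, so that fast turnover passes for low production. Neither of your lines loses signal over that interval.

Keep the 30-minute washout. Gate live single cells, subtract each line's time-matched untagged median from its reporter median, and compare those values across independent cultures as your estimate of new reporter synthesis.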